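Growth screens are meant to show how well bifidobacteria use a milk sugar. At the customary generous concentration, however, a strain can reach a lower final density than it does on less sugar. Nobody knows why. The general hazard is assuming that a response levels off when it actually turns downward.

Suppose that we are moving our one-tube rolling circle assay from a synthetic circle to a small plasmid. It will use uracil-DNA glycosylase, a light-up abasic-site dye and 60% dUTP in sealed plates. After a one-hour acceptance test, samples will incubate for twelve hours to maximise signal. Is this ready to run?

This plan also trusts one plentiful dose, which could lie beyond the peak. The dUTP corresponds to the sugar, and final fluorescence to culture density, so good samples could look weak.

Timing adds a complication. With a long single-stranded circle as template, high fractions lead for around 100 minutes, but those below about 2% finish brighter, probably because sparse dyes quench less. A reversal with the plasmid is only suspected, so check first:

1. Prepare 0, 0.5, 1, 2, 10 and 60% dUTP, keeping dUTP plus dTTP constant.
2. Record all twelve hours, watching for crossing curves.
3. Subtract the dUTP-free signal and rank the endpoints.
4. Extend the series downward if 0.5% wins, then replicate the best fraction and its neighbours.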